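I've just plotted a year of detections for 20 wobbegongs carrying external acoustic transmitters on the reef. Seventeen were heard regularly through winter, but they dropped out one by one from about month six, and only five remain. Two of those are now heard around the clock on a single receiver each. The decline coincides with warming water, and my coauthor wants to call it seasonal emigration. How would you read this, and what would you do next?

I would read this as transmitter loss until shown otherwise. Staggered disappearances after six months fit external anchors working out as tags foul and rub on ledges, and your two constant signals look like shed tags lying near receivers. Tags dropped into crevices or out of range would simply go silent. You may have only three still on sharks in the array, although the stationary two could also be dead animals or very sedentary live ones.

Emigration is the next candidate, since wobbegongs can move seasonally, but if they were tagged together, warming is confounded with tag age. Poorer summer detection from receiver fouling, shrimp noise or stratification comes third. Also check the specified battery life and any programmed stop date.

Start by plotting hourly detections for the stationary pair, looking for the date when movement ended. A live wobbegong may rest for days, but should eventually leave gaps or appear elsewhere. Day and night cycles alone prove little, because reef noise produces them too. Then examine the last fortnight for each of the twelve that vanished. Movement towards edge receivers supports departure, whereas abrupt endings inside the array suggest loss or failure. If tagging was staggered, see whether dropouts align better with date or days since tagging. Check receiver noise logs and ask neighbouring arrays for your codes.

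The most useful fieldwork is to locate those two tags with a directional hydrophone and dive on them. An intact anchor suggests it pulled out, while a broken tether points to hardware. While there, look for sharks with tagging scars, clean the receivers and moor a reference tag.

For the next round, implant multi-year transmitters in the body cavity, add an external marker and photograph each shark's pattern. Keep the array running through next winter, since returning tags would be good evidence for your coauthor. For now, report declining detections with the cause unresolved, and censor the stationary pair at their last clear movement.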